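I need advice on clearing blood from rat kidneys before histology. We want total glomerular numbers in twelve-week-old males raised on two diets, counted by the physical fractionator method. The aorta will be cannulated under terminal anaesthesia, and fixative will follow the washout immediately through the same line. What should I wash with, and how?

Shrinkage worries most people, but fractionator counts don't depend on tissue volume. Your plan does resemble a riskier one, in which blood is exchanged for a simple fluid and living cells are left in it without oxygen, probably swelling as their pumps fail. Cold saline followed by 30 minutes of ischemia can damage rat kidneys more lastingly than warm clamping does. That finding varies between labs and needs checking in recovery experiments.

Such injury needs living tissue and time to develop. Your kidneys are fixed at once, with no ischemic wait or recovery, and a short rinse cannot change how many glomeruli they contain.

Use ordinary saline or phosphate-buffered saline. Open the vena cava, perfuse until the kidneys blanch and the outflow clears, then switch straight to fixative.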